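A neuroanatomist would naturally assume that a macaque cortical cell stained by the antibody SMI-32 is a pyramidal neuron. Most are, but some large stained cells are probably interneurons, a different class. A receptor confined to interneurons can therefore seem to occur in pyramidal cells, unless shape and an independent marker are examined.

In general, a label can be right about most of the cells it selects while a minority supplies the interesting signal.

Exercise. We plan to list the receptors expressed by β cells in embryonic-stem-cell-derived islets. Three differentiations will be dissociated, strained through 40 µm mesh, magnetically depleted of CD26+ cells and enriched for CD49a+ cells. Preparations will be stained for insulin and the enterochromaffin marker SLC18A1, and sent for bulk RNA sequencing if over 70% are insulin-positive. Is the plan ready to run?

Solution. The sort, like SMI-32, assigns identity by a rule that other cells may satisfy. The β cells correspond to the pyramidal majority, and any companions would add their receptors to the list. Shape can't help once cells are lysed, so they must be identified beforehand.

The stain needs changing. Somatostatin-producing δ cells can be captured instead of flowing through, reaching about one cell in six, and SLC18A1 would not identify them. Shared CD49a is a plausible but unproven reason. Not all laboratories find the same, so test every preparation.

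Plate sparsely and stain for insulin and somatostatin, with DAPI. Classify several hundred cells as insulin-only, somatostatin-only, both or neither. Divide by all nuclei, reporting the first class as estimated β purity and the second as δ carryover. Co-stain any important receptor with each hormone before assigning it to β cells.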